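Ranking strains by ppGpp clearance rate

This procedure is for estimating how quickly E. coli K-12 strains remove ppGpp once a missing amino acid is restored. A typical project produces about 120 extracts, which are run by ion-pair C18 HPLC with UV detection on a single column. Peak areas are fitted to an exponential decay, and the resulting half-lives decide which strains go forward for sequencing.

1. Check that the column tolerates pH 8. Every 20–25 injections, run 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA (pH 8.0), then 30 mL of 5% acetonitrile. Follow with organic washing and ion-pair re-equilibration. Otherwise ppGpp can split within 30–50 injections, probably from accumulated metals, and lost area distorts half-lives.
2. Inspect a ppGpp standard every ten injections, because this interval is provisional.
3. Before fitting, test extracts spiked at late-time-point concentrations. If they fail, use strong anion exchange, since washing cannot guarantee measurable ppGpp.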